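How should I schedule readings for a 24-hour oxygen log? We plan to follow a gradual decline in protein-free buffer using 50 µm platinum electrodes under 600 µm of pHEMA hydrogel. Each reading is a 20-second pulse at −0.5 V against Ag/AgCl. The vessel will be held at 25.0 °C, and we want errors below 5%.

Best answer: Overnight temperature swings are the usual worry, but your thermostat takes care of those.

Consider instead that every reading drives a reaction inside the sensor. Waiting replaces what the reaction consumed, but need not undo anything else it did. Any lasting change can then accumulate with the number of readings.

With platinum under thick pHEMA, repeated pulsing makes the current magnitude grow, possibly because intermediates of oxygen reduction alter the polymer. Expect a gain of roughly 65% a day at 2-minute intervals, against about 3% at hourly ones. A fast schedule could therefore hide much of your decline, even with time for oxygen to diffuse back between pulses.

Choose the interval by limiting the total pulse count. As a first estimate, allow 0.1% gain per pulse. Your 5% buys about 50 pulses, or one every 30 minutes, with nothing left for other errors. I would read hourly, since this coating takes about 37 minutes to register 90% of a change anyway. Before the experiment, run at least three sensors on that schedule for 24 hours at constant oxygen and temperature, averaging the last 5 seconds of each pulse. Lengthen the interval if they drift beyond your allowance.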